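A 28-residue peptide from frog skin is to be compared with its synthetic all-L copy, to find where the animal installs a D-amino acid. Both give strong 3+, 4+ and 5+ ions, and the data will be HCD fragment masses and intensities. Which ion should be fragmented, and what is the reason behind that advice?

Epimers share fragment masses, leaving only intensities to mark the site. Complete coverage need not supply that contrast: liraglutide's 3+ ion fragments fully without revealing central D-residues, whereas 4+ reveals them as gains in nearby doubly charged y ions. Altered folding and charge distribution might cause the gains, but why the charges differ is unknown.

Your peptide therefore needs its own test. Compare a known central epimer with the all-L copy at each charge, scanning energy. Choose conditions giving a significant nearby difference absent between all-L runs. If none does, switch methods.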